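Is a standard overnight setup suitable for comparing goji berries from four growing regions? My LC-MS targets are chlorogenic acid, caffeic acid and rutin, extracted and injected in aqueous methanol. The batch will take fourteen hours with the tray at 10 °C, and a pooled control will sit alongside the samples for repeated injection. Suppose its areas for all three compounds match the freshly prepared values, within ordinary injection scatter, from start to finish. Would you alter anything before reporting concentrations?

No, on those readings your setup is fine, including the cooling.

There is a goji measurement for which I would answer differently. Zeaxanthin dipalmitate, a very apolar carotenoid ester, loses somewhere around a tenth of its signal every hour when the extracts stand at 10 °C. The probable reason is that it gradually crystallizes. It is stable at 20 °C, so anyone quantifying it should use that temperature.

Your targets are much more polar phenolics in a solvent that suits them. More decisively, your control keeps its fresh areas in the same tray, in the same matrix, over the full wait. The compounds you are reporting show no loss, so there is nothing for a warmer tray to fix. Cooling is a reasonable precaution for degradable compounds that stay dissolved.

The routine procedure is all you need.

1. Make the pool from equal portions of the extracts, and inject it several times while it is fresh. That gives you starting areas and their normal scatter.

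2. Put the capped pool and samples in the tray at 10 °C, with the four regions in random order.

3. Run your blanks and calibration standards, and dilute any sample that lies above the calibrated range.

4. Reinject the pool at regular intervals and after the last sample. Leave it in the tray between injections so that it experiences what the samples do.

5. Plot each compound's control area against waiting time, and compare it with the fresh value. In the case you describe, all three plots are flat within scatter.

6. Convert the sample areas to concentrations using the calibration curves, then account for dilution, extract volume and fruit mass.

Record the tray temperature and the control results in your methods, leave the autosampler at 10 °C, and report the regional comparison.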